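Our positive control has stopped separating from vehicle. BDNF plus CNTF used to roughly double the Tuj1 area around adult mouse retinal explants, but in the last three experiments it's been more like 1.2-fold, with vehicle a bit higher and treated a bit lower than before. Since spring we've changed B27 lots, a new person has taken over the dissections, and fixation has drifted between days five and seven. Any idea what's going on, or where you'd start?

My best bet is the drifting fixation day, with the B27 lot close behind. Vehicle rising while treated falls could also reflect two problems at once.

- Fixation time can squeeze the ratio, because vehicle catches up by day seven while treated explants may not have taken off by day five. Return to your original day and always fix both groups together.
- The new B27 could raise baseline growth or blunt the response. If so, screen two or three lots and reserve the best.
- Dissection affects explant size, eccentricity and damage. Use one punch size at a fixed distance from the disc, ganglion cell side down, and spread each retina across conditions.
- Aging BDNF or CNTF would explain the treated drop, though not the vehicle rise. Make fresh single-use aliquots with 0.1% BSA and store them at −80°C.

First, plot your existing raw areas by fixation day, lot and dissector. Then run one experiment with fresh factors and a single fixation day, crossing old and new B27 with vehicle and treatment, at six to eight explants per group. If possible, have each dissector take one eye from each mouse. If the old B27 is gone, borrow a lot that works.

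If everything separates again, timing or the factors were responsible. If nothing does, check the laminin coating and count axons crossing a ring 200 µm out, since area saturates as fibers bundle.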